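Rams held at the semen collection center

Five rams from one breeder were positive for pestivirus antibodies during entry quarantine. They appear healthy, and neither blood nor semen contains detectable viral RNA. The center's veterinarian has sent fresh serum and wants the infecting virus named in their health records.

1. Include genotype 2 classical swine fever virus (CSFV), preferably both Diepholz and Catalonia01, alongside genotype 1 in the very first neutralization run. Otherwise, antibodies to a CSFV-related sheep pestivirus may be attributed to border disease virus, which they often neutralize better than genotype 1.
2. Run border disease, bovine viral diarrhea and, if possible, that sheep virus simultaneously, so endpoints are comparable.
3. Use each species' maximum, because genotypes diverge, and demand a fourfold advantage across rams.
4. Send genotype 2 leads for official CSFV exclusion. This lightly tested pattern is only suggestive, so seek sequence confirmation from the breeder's flock.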